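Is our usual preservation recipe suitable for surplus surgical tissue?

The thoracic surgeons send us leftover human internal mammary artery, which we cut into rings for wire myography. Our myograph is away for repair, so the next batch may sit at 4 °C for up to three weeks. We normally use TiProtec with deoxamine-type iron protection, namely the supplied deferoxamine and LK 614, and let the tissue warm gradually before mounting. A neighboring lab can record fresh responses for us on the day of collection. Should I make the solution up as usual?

A quick answer based on "human tissue, TiProtec, three weeks" might tell you to drop the chelators, and that would remove protection your samples need.

That advice belongs to precision-cut human lung slices. When those are kept cold for three to four weeks and rewarmed in their storage solution, deferoxamine and LK 614 can leave metabolic activity several times lower, even though live/dead staining looks no worse. The reason is unsettled. Thick slices may be too hypoxic to suffer much iron-driven injury, while still needing the iron that chelators remove.

You are storing arteries. In blood vessels, iron-dependent cold injury and the benefit of chelation are well established, so make up your normal solution with both supplements freshly added and follow your usual warming routine.

When the myograph returns, run your standard checks of potassium-induced contraction and endothelium-dependent relaxation, and compare them with the same donor's fresh responses. Some decline is possible over so long a wait, so use the rings as early as you can.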